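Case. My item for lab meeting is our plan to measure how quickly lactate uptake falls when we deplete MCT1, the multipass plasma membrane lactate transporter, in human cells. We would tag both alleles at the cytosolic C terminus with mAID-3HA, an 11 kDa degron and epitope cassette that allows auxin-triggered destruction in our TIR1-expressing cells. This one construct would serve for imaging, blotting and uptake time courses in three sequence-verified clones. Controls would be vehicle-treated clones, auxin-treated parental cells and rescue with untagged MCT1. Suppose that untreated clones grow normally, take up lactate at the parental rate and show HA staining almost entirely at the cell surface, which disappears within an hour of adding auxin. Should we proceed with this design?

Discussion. Let's start with a newly made MCT1 molecule. It has to fold, pair with its partner basigin, which I know it needs for trafficking, and reach the surface carrying an extra 11 kDa. The tag could spoil any of those steps, or TIR1 could remove protein before we add auxin. But surface staining, normal growth and parental uptake rates argue against either mattering here.

Now we add auxin. Can the machinery get at a protein threaded through the membrane? The degron faces the cytosol, where TIR1 can reach it, and the signal goes within an hour. The ubiquitinated transporter may well travel through endosomes to lysosomes, so some could survive inside for a while. That wouldn't hurt us, because it stops importing lactate from the medium once it leaves the surface. There is also little internal stock to replace it, and no untagged allele.

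Could the tail be chewed off, taking HA with it and leaving a working transporter? That would fool both the imaging and the blot. Still, nothing here suggests clipping, and untreated clones show that the tag normally reaches the surface attached. More to the point, we measure uptake directly, so losing HA alone couldn't manufacture a fall in transport. It would only become a live explanation if uptake failed to drop.

What leaves along with MCT1? Its bound basigin might, and MCT4 also depends on basigin. But each transporter holds its own copy, so I wouldn't expect that to strip MCT4 from the surface within an hour. Any MCT4 present would mainly set the plateau that uptake falls to, which the time course will show.

Finally, auxin is itself a monocarboxylic acid, so it might compete with lactate or shift cell pH. The auxin-treated parental cells would reveal that, while rescue ties the effect to MCT1 loss and three clones cover clonal oddities.

I'm fairly confident that the plausible failures are either answered by the observations or covered by your controls. Let's proceed as designed.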